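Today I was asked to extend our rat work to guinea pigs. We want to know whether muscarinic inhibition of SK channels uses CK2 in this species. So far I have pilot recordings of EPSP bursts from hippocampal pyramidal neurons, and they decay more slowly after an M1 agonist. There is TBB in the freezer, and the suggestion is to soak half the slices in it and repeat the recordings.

I need a readout that can still respond after the soak. CK2 inhibitors can prolong EPSPs unaided, by tens of percent, and TBB does so even when SK is blocked. The agonist might then add almost nothing despite inhibiting SK normally. Setting the soaked baseline to 100% would make that look like successful blockade.

So I will measure the current itself. Slices get at least an hour in vehicle, 10 μM TBB, 10 μM TMCB as a second CK2 inhibitor, or 200 nM Go6976 to test PKC. Using gramicidin perforated patches in 1 μM TTX and 10 μM XE-991, I will step from −50 to +10 mV for 100 ms and measure the tail on return. I need it at baseline, in agonist and in 100 nM apamin.

The surviving SK fraction is (I_agonist − I_apamin)/(I_baseline − I_apamin). If CK2 is required, both its inhibitors should raise this toward 1 compared with vehicle.

Rat findings are mixed and may not transfer, so I will also wash TBB onto untreated cells, with and without apamin, and watch raw decay.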